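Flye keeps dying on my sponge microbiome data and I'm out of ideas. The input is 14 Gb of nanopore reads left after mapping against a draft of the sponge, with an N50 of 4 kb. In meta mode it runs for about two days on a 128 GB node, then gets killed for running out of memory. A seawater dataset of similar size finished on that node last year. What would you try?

My best bet is leftover sponge DNA, because drafts miss repeats and those reads create huge numbers of overlaps. Very abundant symbionts can do the same.

- First, keep reads above 3 kb and Q10, then assemble a random 3 Gb in meta mode.
- Classify those contigs and map all the reads back. If sponge sequence or tandem repeats dominate, add those contigs to your host filter and rerun.
- If a few symbionts dominate, assemble their reads separately at 50x to 100x, then assemble the remainder.

Check that the job actually requests all 128 GB, and see which stage fails in flye.log. If it still dies, use --resume on a 256 to 512 GB node, or try metaMDBG, which needs much less memory, if your reads are R10.4.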